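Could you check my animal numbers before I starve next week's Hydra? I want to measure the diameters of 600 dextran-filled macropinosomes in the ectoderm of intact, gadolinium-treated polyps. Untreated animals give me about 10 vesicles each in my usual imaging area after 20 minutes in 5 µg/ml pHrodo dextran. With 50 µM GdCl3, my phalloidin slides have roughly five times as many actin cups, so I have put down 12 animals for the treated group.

Budget 60 treated animals, the same as you would for controls. That is 600 vesicles divided by your control yield of 10. Twelve animals would probably give you only about 120.

Your fivefold gain applies to cups, which are intermediates. Cup number equals initiation rate times lifetime, while vesicle production equals initiation rate times the fraction that close. Cups that stall or abort can crowd a slide without delivering more dextran. In intact Hydra, this dose markedly enriches cups but gives no detectable rise in filled vesicles after a 20-minute pulse. The evidence is limited, so a modest change remains possible.

Cut the number only if a dextran pilot shows a gain. Use at least three independent preparations of about ten animals per condition. Pulse both groups in parallel, wash, relax in 2% urethane and image immediately, because urethane is cytotoxic. Keep the imaged area constant and analyze animals as nested within preparations.

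Whichever number you settle on, count vesicles in the first treated batch while there is still time to add animals.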